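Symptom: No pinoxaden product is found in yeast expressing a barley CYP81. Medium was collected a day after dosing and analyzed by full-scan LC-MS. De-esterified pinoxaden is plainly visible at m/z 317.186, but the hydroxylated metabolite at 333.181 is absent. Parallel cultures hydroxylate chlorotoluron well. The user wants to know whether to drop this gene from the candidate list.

A day-old culture shows where a product ends up, which may be two oxidations beyond where it began. A benzylic alcohol and its aldehyde interconvert in yeast, but conversion to the acid is effectively one-way and can empty both pools. An absent alcohol is therefore no reason to drop the gene.

Reopen the files and extract m/z 347.160, the acid, which is the likeliest pinoxaden product at this time. Check the aldehyde at 331.165 too. Rescale the plot, since the signal may be weak. Accept the acid only if it rises above the empty-vector trace and its fragments or a standard support the assignment. Such a peak is evidence of hydroxylation, but does not establish which enzyme finished the oxidation or what accumulates in barley.

If all three products are missing, assay microsomes before recording inactivity. The chlorotoluron result shows that the protein works, yet cells can turn over one herbicide and conceal activity toward another. Microsomes also give false negatives, so investigate conflicting results by equalizing doses and measuring uptake.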